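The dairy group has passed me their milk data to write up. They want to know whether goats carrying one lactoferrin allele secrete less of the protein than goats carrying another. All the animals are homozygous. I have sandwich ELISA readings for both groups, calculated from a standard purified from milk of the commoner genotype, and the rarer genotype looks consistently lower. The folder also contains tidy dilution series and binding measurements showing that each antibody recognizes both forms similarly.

My difficulty is that genotype changes the molecule being measured, so lower signal need not mean less lactoferrin. The binding measurements tested one antibody at a time. In the well, the detector meets protein that is already held, possibly in a different shape, and sugars might affect access too. Losing a fixed fraction of the response would still give tidy dilutions. Such errors can be severalfold, although I cannot predict the size or direction for this pair.

I need a standard for each form. I'll purify both from the corresponding milk by the same procedure and measure them by A280. Next I'll run both series on one plate in lactoferrin-depleted milk, fit four-parameter logistic curves, and check parallelism.

For the rare form, r is its apparent concentration on the common form's curve divided by its known concentration. If r holds across dilutions, I'll divide the existing readings by it. Otherwise I'll rerun those samples against their own standard. I'll also check spike recovery at five levels over several days. Any claim about secretion waits until then.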